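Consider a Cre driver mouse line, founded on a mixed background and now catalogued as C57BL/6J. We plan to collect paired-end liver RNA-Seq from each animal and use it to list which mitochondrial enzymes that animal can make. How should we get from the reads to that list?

Nnt needs separate treatment, since its C57BL/6J deletion cannot be assumed after mixed founding, as K18-hACE2 mice show. Both alleles yield exon 2 reads, so gene totals mislead. Only intact alleles yield exon 9.

Count pairs with exact 31-base matches to each exon, calling them E2 and E9. If similarly prepared carriers have an E9/E2 ratio of r, a heterozygote should give about E2 × r/2. When that comfortably exceeds five and E9 is zero, omit NNT. When exon 9 appears or depth falls short, genotype the DNA and list NNT only for confirmed carriers.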